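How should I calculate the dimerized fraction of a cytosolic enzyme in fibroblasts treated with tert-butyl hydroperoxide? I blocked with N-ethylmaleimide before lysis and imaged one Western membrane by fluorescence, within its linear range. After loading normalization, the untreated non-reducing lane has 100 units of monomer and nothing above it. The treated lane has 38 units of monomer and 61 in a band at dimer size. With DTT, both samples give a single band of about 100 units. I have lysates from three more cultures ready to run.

You can take the fraction directly from the non-reducing lane. Trouble arises when the monomer loses much more signal than the upper bands gain. Oxidized protein may then be sitting undetected at monomer size, and measuring it takes a diagonal gel, with reduction after separation. Your treated bands add up to 99 units, matching both the untreated lane and the reduced samples. The signal is accounted for, so standard densitometry is appropriate.

1. Load equal amounts of the remaining lysates, with and without DTT. Leave empty lanes between reduced and non-reduced samples, because reductant can diffuse sideways.
2. Transfer and probe as before, keeping each culture's samples on one membrane. Image the full height of the lanes without saturating any band.
3. Subtract local background and integrate the monomer, M, and the upper band, U. Use the same rules for drawing boundaries throughout.
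4. Normalize for loading and confirm that M + U still agrees with the corresponding reduced sample, within your usual measurement scatter.
5. Calculate U/(M + U) for each lane. Your present values give 61/99, or about 62%. Do not double or halve the upper signal, since you want the share of enzyme subunits in that band.
6. Calculate the fraction separately for each culture, then show the individual values with their mean and spread, alongside the untreated controls.

For this first sample, you can write that roughly 60% of the enzyme migrated as a DTT-sensitive species of dimer size. Mention that total lane signal was conserved, and include the reduced lanes in the figure so readers can see the basis for the calculation. Apparent size alone does not distinguish a homodimer from a complex with a similarly sized partner, so identify the partner separately if that matters to your conclusion. The fraction itself needs no additional type of gel.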